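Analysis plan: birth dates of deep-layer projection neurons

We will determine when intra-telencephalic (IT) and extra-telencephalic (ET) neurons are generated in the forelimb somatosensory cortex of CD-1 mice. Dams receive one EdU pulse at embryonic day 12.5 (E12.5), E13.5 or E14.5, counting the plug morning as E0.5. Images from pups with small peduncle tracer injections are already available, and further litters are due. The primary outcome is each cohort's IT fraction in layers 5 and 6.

A neuron becomes labeled only when its axon meets the tracer deposit. Small peduncle deposits label chiefly E13.5-born neurons and leave the non-callosal E12.5 cohort blank. Treating blank cells as IT could falsely put IT births first, so our IT calls will require callosal tracer.

New litters will have the corpus callosum saturated with 0.5% fluorescent cholera toxin B on postnatal day 5, while transient IT axons persist. We will deliver about 460 nl at each of two sites, after pilots confirm confinement to the tract at two hours. The contralateral cortex will be scored on day 10.

Because underfilling inflates the ET estimate, brains must show labeling in most upper-layer and layer 5A neurons and roughly 30% of those in layers 5B and 6. A subset will receive a second color subcortically, with almost no overlap expected.

Within each layer and cohort, the outcome is the proportion of EdU-positive excitatory neurons containing callosal tracer. Negative cells are only presumptive ET, since deep-layer labeling may be incomplete. Cells lacking both tracers will be listed separately and tested for TLE4.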